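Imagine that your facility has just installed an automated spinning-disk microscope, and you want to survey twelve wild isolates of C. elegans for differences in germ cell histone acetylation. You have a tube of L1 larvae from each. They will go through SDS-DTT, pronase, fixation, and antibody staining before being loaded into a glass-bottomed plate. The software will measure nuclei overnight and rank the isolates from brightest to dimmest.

Now, you will want to run all twelve tubes off one timer. But strains with no reported cuticle defect can open at very different rates. Some take seven minutes, others fifteen to thirty, and we don't know why. Stop everything early, and your software may rank antibody penetration. Stop everything late, and the quick strains may fall apart.

So pilot each isolate, and stagger the tubes so that you can watch them. During digestion, pass each suspension through a 25-gauge needle a few times a minute. Every few minutes, put one or two microliters under a dissecting scope. You are looking for a rise in worm fragments and single cells, which resemble dust at 100×. As soon as you see it, stop that tube with 900 microliters of L-15 containing fetal bovine serum, and write down the time.

An isolate that stays whole at thirty minutes and doesn't stain is a failed preparation, so leave it unranked. These times reflect one laboratory's experience, which is another reason to trust what you see in the drop.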